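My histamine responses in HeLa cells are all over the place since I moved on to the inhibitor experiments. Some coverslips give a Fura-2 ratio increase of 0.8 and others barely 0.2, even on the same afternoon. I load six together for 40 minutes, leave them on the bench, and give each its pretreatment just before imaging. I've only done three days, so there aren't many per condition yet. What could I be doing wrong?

My best bet is the wait on the bench. If you load six together, the last coverslip may sit an hour or more longer than the first. Meanwhile, HeLa cells pump Fura-2 out and trap some in organelles, both of which can shrink the response. Adding pretreatments has probably stretched that queue.

Check your three days of data by plotting response against imaging order, marking each treatment. Look at the starting ratios and raw intensities too. Smaller responses with fading counts at both wavelengths suggest dye loss, while climbing baselines suggest compartmentalised dye or deteriorating cells.

The fix is to stagger loading so every coverslip has the same history: 40 minutes in dye at room temperature, a wash, then a fixed 30 minutes for de-esterification, with the pretreatment timed to finish at the end. Keep them dark in HEPES-buffered saline with calcium and glucose, since bicarbonate medium turns alkaline on the bench. If they still lose dye, try 1 to 2.5 mM probenecid in all conditions.

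If weak responses instead follow an inhibitor run, suspect carryover. Hydrophobic drugs cling to chambers and tubing, so rinse compatible parts with ethanol and then plenty of buffer. If one pretreatment consistently raises the baseline, record while adding it, because it may be releasing stored calcium before you start watching. Give controls the same solution changes and DMSO, ideally 0.1% or less.

Scatter with no pattern points to histamine delivery. At low micromolar doses, HeLa cells oscillate and small mixing differences matter, so try a full bath exchange with 100 µM to see whether it tightens up.

Next time, run six staggered, vehicle-only coverslips first. If they agree, bring the inhibitors back in random order, with a control at each end of the session. Three days is too few to separate drug effects from this much noise, so treat those as pilot data, especially if controls always went first.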